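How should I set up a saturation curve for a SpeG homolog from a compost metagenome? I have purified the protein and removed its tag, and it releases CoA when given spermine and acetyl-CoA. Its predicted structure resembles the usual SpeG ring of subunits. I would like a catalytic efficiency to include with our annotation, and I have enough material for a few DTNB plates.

Most people would dilute the protein in buffer and add it last. With SpeG, that risks false sigmoidicity and an efficiency up to about three orders of magnitude too low, perhaps because spermine must first bind between subunits.

Instead, never let it go without spermine. Use 4 mM in storage and 0.4 mM in a 40× stock, which contributes 10 µM to the reaction. Pre-incubate at each spermine level, extending the time until rates hold steady, and add acetyl-CoA last, to 1 mM. This isn't established for every homolog, so compare both orders with everything else equal.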